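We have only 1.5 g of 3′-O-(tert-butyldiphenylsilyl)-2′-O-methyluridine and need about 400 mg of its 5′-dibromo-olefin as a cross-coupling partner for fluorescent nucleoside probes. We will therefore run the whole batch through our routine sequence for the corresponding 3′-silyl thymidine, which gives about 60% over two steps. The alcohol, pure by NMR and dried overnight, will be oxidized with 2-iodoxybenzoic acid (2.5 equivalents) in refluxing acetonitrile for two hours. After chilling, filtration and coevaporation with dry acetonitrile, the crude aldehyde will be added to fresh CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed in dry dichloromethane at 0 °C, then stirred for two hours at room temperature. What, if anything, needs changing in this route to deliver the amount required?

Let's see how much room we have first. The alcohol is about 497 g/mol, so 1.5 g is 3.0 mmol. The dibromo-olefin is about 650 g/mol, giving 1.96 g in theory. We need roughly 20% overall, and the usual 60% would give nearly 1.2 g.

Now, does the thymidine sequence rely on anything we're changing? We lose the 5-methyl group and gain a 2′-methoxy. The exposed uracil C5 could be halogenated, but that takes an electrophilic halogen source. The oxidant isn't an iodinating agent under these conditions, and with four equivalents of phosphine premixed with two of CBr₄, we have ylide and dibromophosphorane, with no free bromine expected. But we're also making a reactive aldehyde in the same molecule as a bare uracil, so let's ask whether those two could meet more easily here than in thymidine. The methoxy pushes the ring towards C3′-endo, which changes how the base sits relative to C5′.

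No amount of arrow pushing will tell us whether that matters. It took running the chemistry to learn that this unprotected uridine tends to end up as a very polar dead end, with hardly any olefin, whereas the N3-benzoyl compound gives roughly half the theoretical yield. The failure is only sketchily documented, and the geometry is just a suggested cause. Still, our margin won't cover a collapse.

So let's protect the base before oxidizing. Benzoyl chloride would esterify our free alcohol, so we put a dimethoxytrityl group on it first, benzoylate N3, and remove the trityl with acid. Then we run your usual two steps. Allowing for all the losses, we might keep about 30%, or nearly 700 mg of benzoylated olefin, equivalent to nearly 600 mg once deprotected. Confirm by NMR that the imide NH has gone, and try the two steps on a small portion, where a strong baseline spot would warn us before we spent the rest.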